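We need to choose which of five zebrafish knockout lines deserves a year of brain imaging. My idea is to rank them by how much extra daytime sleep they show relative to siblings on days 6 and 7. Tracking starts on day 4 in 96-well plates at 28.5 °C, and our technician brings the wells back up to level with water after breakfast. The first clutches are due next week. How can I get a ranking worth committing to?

Those morning top-ups mean that salt builds up all day and then suddenly drops. Larvae kept this way reportedly lose vigor sooner, possibly for that reason, and your ranking could count sluggishness as sleep.

Collect the data under clear qPCR adhesive film instead. Press it onto the dried rims of full wells and never lift it during the run. Suffocation is the natural worry, but no harm is evident at these ages. Load surplus fish, and discard wells with bubbles at either the start or finish, since their tracking is unreliable. The benefit is unquantified, so check that siblings remain lively on day 7 before ranking.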